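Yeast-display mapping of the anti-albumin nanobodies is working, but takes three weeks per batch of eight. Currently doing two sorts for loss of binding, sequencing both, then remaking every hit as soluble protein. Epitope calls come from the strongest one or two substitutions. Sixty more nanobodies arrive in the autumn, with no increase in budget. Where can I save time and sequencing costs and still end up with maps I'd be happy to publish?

Your biggest saving is to stop remaking every hit, since only the strongest one or two determine the call. I'd make these changes:

1. Reanalyze your finished batches using only the first sort, then downsample the reads. If the calls hold, adopt one sort at the lowest depth that works, with a twofold margin. Otherwise, keep both sorts and sequence only the second.

2. Group the sixty by CDR3 family and bin them by competition. Map one per family, covering every bin, and test relatives against that representative's key substitutions. Report those epitopes as inferred.

3. Validate the top two or three substitutions as individual yeast clones by flow. Require normal display and retained binding of a noncompeting conformational binder, because the strongest losses can reflect misfolding. Reserve soluble protein for one or two mutants per epitope, reused across nanobodies.

4. Sort 16 to 24 per batch, barcode them and pool the sequencing, with one shared reference population per batch. Freeze aliquots of one library expansion and include a previously mapped nanobody each time.

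Spend some of the savings on independent replicate sorts for the maps you'll feature, which reviewers will value more than a second enrichment. Before autumn, pilot the shortened workflow on eight you've already solved, including a weak binder, and keep the full protocol for ambiguous cases.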